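Dear colleague,

An electrochemist would expect equal charge to build equal amounts of gel. But when a dilute mediator carries that charge to a polymer among living bacteria, longer runs add almost no gel. The cells probably spend the activated mediator before the polymer can use it.

Developmental biologists get a similar surprise. An always-active receptor that raises a signal in cultured cells lowers it in the fly wing, probably by drawing a shared partner away from the resident receptor. Each time, a capable component seems to be going without.

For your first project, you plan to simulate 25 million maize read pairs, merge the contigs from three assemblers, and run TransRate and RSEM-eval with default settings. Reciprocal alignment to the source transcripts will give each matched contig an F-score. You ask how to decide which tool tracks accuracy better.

Your merger will leave many contigs needing the same reads. Think of those reads as the mediator or partner, and of the longest version of a transcript as the bacteria or added receptor. A correct contig contained within it can be left unsupported and scored at the bottom. A single correlation would blend each tool's treatment of these contigs with its grading of the rest, and could make a good grader look weak.

Unlike the missing gel, those low scores are reasonable, since the contigs are redundant. But they can decide the ranking, so plan two comparisons from the start. Calculate Spearman correlations over all matched contigs, then over only those above both TransRate's minimum and zero in RSEM-eval. Check those cutoffs against assigned reads. Show the results side by side, with counts and paired bootstrap intervals for the differences. Never show the second alone, as it selects on the scores you're testing, and prefer one tool overall only if both favour it.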